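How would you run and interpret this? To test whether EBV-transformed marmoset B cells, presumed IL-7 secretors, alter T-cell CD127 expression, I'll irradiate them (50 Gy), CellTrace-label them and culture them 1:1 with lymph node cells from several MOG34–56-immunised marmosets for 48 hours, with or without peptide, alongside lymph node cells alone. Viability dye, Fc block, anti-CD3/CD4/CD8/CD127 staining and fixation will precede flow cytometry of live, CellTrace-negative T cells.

The readout is the amount of antibody bound to accessible CD127 on each T cell. It falls if the receptor is internalised, made more slowly or covered by ligand.

Masking would require both an antibody clone that competes with IL-7 and enough IL-7 to occupy much of the receptor throughout washing and staining. B-cell lines are likely to release picograms to tens of picograms per millilitre, roughly a picomolar concentration or less, whereas substantial occupancy needs tens of picomolar or more. Over 48 hours, IL-7 that does bind also drives internalisation and reduced transcription, which are real changes in expression. Masking is therefore unlikely to dominate. Staining cells after brief exposure to conditioned medium on ice would check it cheaply.

If the B cells made no IL-7 at all, CD127 could still fall, because T-cell receptor stimulation also lowers it. Presentation of MOG peptide, viral antigens or alloantigens could all contribute. MOG-specific cells should be too few to move the whole population much, and autologous lines remove the alloantigen contribution. These routes would still be effects of the B cells, so they limit the explanation without invalidating the comparison. CD127 also tends to rise when T cells are cultured away from IL-7, which makes the time-matched lymph node culture the right baseline.

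The experiment can be run as planned, using a marmoset-reactive CD127 clone, a fluorescence-minus-one control and singlet gating, ideally with autologous B cells. CD127 intensity and percentage positive should be compared within each animal, separately for CD4 and CD8 cells. Lower staining in co-culture is best read as real downregulation or a shift towards CD127-low cells. A change without peptide indicates a MOG-independent effect, while an additional change with peptide, beyond that in lymph node cells alone, suggests antigen presentation by the B cells. Attributing either specifically to IL-7 would require measuring and neutralising it.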